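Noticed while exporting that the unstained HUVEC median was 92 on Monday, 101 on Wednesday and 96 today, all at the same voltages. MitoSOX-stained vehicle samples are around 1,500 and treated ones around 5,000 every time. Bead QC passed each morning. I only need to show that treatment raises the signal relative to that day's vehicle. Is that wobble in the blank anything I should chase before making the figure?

No, there's nothing to chase. A blank moving between 92 and 101 is ordinary day-to-day variation, and those nine units amount to less than 1% of your vehicle signal. With bead QC passing and a roughly 3.3-fold increase every time, you can go ahead with the figure.

Divide each treated median by that day's vehicle median and plot the three experiments as individual points, with a representative overlay of unstained, vehicle and treated cells alongside. Subtracting the blank only takes the result to about 3.5-fold, so either approach is fine if you state it in the legend. For statistics, use a paired t-test on the log-transformed medians, with each day as one replicate.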